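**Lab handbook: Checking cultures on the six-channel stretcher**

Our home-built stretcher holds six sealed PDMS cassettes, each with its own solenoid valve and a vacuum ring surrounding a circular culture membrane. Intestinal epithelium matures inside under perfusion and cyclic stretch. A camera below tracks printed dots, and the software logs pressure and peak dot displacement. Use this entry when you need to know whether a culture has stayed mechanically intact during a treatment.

Judge each culture by its recoil time relative to the same cassette without cells. Peak displacement mostly reports PDMS stiffness and can stay unchanged after severe damage. Mature tissue appears to act as a damper and can prolong recoil by tens of percent.

1. **Plot settled strain against pressure.** The standard linear solid model behind the fit requires a straight line.
2. **Fix the valve, port and tubing for each cassette.** Air takes time to return, so changed plumbing can imitate changed tissue.
3. **Stretch to about 10%, wait for a plateau and open the vent fully.** Removing the load gives the retardation time, τ_c. A relaxation time would require holding strain fixed.
4. **Save at least five seconds of video at ten or more frames per second.** This resolves recoil lasting around a second. Keep the dots sharp, since the membrane also shifts in height.
5. **Convert dot spacing to strain and fit ε(t) = ε_rest + A·exp(−t/τ_c).** Exclude any initial snap, which is elastic, and inspect residuals to catch a poor fit.
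6. **Repeat through the session, including on untreated cassettes.** Healthy values should remain level, so these controls expose drift.
7. **Trypsinize for about an hour, confirm clearance and record again.** This is the essential reference, because the hardware has its own delay.
8. **Log both times with their scatter across releases and cassettes.** A fall toward the bare value suggests damage only if it exceeds that scatter. Do not convert it to a tissue modulus, because it belongs to the entire assembly.

Labs have had mixed success with this readout. Validate every new membrane thickness, tubing layout or culture type by comparing intact and cleared cassettes and imaging junctions. If there is no gap, check whether the culture is immature or the vent is too slow.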